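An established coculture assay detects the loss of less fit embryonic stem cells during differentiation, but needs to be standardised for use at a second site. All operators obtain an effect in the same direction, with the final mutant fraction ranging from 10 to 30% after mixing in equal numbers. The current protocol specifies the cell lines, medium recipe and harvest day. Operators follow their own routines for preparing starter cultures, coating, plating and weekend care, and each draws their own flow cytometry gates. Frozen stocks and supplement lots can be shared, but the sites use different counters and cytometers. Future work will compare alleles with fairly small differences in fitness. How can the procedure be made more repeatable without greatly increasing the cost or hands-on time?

I would standardise starter cultures and plating density first, since competition depends strongly on cell state and crowding. Share one frozen bank and the same supplement lots, use cells two to four passages after thawing, and always split them at a fixed density 48 hours before the assay.

Specify the plate, coating concentration and time, cells per square centimetre, medium volume and feeding times. Plate from one master mix, and start on Monday if that avoids weekend care. Otherwise, agree one weekend schedule. Feed daily, as crowded or underfed cultures can spare less fit cells, probably by running short of the proline needed for their elimination. This may not hold for every line or lab, so check it in yours. Check each counter against a haemocytometer, then run three densities once at both sites, such as 10,000, 20,000 and 40,000 total cells/cm². Choose the range where the result changes least, provided elimination is strong and monocultures stay healthy.

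Measure every mixture on day zero, and report the change in log mutant to wild-type ratio, which corrects for mixing errors. Include monocultures to separate slow growth from competition, a labelled versus unlabelled wild-type mix as the neutral control, and your established mutant as a reference in every run.

Share a gating strategy for live single cells, with boundaries set from pure populations on each cytometer, and collect at least 10,000 cells. To locate the remaining variation cheaply, have everyone gate the same files, then run the same fixed samples on both instruments.

For subtle alleles, compare them side by side, using two or more clones each. Start with three independent runs per site, and use their spread to decide how many you need.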